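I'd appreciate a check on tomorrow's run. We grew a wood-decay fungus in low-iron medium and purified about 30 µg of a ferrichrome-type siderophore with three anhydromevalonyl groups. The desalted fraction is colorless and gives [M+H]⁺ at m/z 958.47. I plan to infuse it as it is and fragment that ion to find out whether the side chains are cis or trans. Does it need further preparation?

A fragment spectrum arises from the particular ion you isolate and activate, so what matters is the composition of that ion. When it is the ferric complex, at m/z 1011.38 for these compounds, cis and trans give similar spectra and the iron must first be removed. Your precursor at 958.47 is already the protonated free ligand, consistent with the lack of color. Go ahead as planned, with no further treatment.

Use positive electrospray and begin near 35% normalized collision energy in the ion trap, repeating at neighboring energies. Read a crowded spectrum with a major 828.399 peak as trans, since that isomer gives up an internal hydroxyornithine (130.074 Da) while holding on to its acyl groups. Read a simple ladder at 846.42, 734.37 and 622.32 as cis, each rung being one 112.052 Da acyl loss.

Record at high resolution if available, as cis can show a small 828.410 peak. State that the geometry comes from MS/MS. Only a few compounds support this reading, so an in-between result needs reference material.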